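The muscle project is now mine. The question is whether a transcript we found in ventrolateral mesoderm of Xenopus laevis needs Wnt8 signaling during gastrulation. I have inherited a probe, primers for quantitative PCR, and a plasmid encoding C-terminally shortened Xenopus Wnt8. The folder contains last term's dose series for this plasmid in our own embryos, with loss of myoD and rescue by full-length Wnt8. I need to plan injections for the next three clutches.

Does the reagent need any development first? A truncated Wnt deserves suspicion when its endpoint has been borrowed from an ortholog. Matching positions need not give equally good inhibitors, and the same shortening can strengthen one species' protein while weakening another's. That is known from just one Wnt11 pair, but if I were making a new mouse or human Wnt8 inhibitor, I would compare several nearby stops by protein abundance and an inhibition-specific phenotype.

The folder settles it. This exact construct has been validated in our embryos, in the tissue I care about, with a rescue. I am changing neither the protein nor the host, so I'll use it as it is.

1. I'll sequence the insert to confirm that I have the right tube, then make capped mRNA and check its integrity and concentration.

2. I'll follow the recorded dose, stage and injection site, adding a lineage tracer so that I can exclude mistargeted embryos.

3. I'll divide each clutch into uninjected, tracer-only, inhibitor and rescue groups. The rescue will use full-length Wnt8 delivered exactly as before.

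4. I'll collect all groups at the same gastrula stage, fixing some embryos for in situ hybridization and freezing others for quantitative PCR.

5. I'll look at myoD first. If it hasn't fallen, I'll check the RNA and my targeting before interpreting anything else.

6. I'll score the new transcript blind as increased, unchanged, reduced or absent. I'll normalize the PCR values to stable reference genes and compare groups within each clutch.

If the transcript falls with the inhibitor and returns with the rescue, that supports a requirement for Wnt8-type signaling, though it won't show that the gene is a direct target. There is no cloning to do, so I can book the frogs today.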